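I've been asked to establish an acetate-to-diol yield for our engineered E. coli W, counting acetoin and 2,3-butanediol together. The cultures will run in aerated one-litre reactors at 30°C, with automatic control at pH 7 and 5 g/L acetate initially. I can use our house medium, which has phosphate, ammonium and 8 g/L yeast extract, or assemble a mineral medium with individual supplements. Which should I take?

The obvious worry is that acetate consumption will drive up the pH, but the controller takes care of that.

What bothers me more is that one recipe offers two sources of carbon, and I want the yield from just one. A background that already produces the response can leave a real contribution almost invisible. I'm reminded of mice with a mildly overactive immune sensor, whose gut levels of the signal IL-18 can look normal, probably because microbes induce it in every animal. The difference emerges in germ-free housing.

The extract would be my gut flora. At 8 g/L, it could give nearly the same titer whether or not acetate is there. Dividing total diol by acetate consumed would flatter the process. Subtracting an acetate-free run would be honest, but might persuade me that the strain can hardly convert acetate. To obtain conversion worth measuring, I have to change the medium.

I'll take the mineral recipe, with trace metals, vitamins and 0.88 g/L aspartate. Why aspartate works is unknown, and glutamate is a poor substitute, so I won't improvise. It goes in once, and later pulses will be acetate alone, back to 4 g/L. The vitamins stay, since omitting them can halve reactor yield. I'll also request the host lacking ldhA and adhE, which is preferable despite the aeration. After subtracting a matched acetate-free run, I'll expect 0.07–0.09 g of diol per gram of acetate consumed.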